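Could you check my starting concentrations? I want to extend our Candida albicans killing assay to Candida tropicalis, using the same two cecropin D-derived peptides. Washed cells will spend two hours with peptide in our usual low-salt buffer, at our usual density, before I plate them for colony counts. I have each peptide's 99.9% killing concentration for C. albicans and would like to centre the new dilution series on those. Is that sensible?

Yes. Buffer values become unreliable guides when you move into growth medium. In dilute C. albicans cultures in RPMI, one of these peptides inhibits at its buffer killing concentration, whereas its relative needs about 30 times its own, so each requires a separate titration there.

You are keeping the buffer, density, time and readout unchanged, so there is no medium correction to find. These peptides also kill both species at the same concentrations in that buffer. Centre each series on its existing value, include your untreated control, and count colonies as usual.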